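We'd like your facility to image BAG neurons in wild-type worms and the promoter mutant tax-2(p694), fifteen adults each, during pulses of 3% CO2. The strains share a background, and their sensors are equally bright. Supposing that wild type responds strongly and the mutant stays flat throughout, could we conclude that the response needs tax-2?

You'd be relying on a gene that is restricted but still present, and such genes can go on working. Fibroblasts whose damage regulator p53 is held down by a viral protein still induce its targets after severe damage, probably because enough escapes. In AFD neurons, p694 even enhances a late rise that the null lacks, for unknown reasons, so it can make TAX-2 look dispensable.

That mistake needs a surviving response to misread. You're imaging BAG, where p694 does abolish the CO2 response, and leftover function couldn't explain a flat trace anyway. So yes, you could draw that conclusion. Send the two strains, and we'll record them at the same settings.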